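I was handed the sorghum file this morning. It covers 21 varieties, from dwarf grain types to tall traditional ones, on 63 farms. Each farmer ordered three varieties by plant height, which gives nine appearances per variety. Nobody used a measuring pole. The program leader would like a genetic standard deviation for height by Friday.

Ranks reveal the size of a gap only through how often the lesser variety comes out ahead. A dwarf sorghum will almost never overtop a tall one, so I have little information on how far out either sits.

My plan would be to estimate Thurstonian means, derive quasi-variances q, and fit random variety effects by REML with weights 1/q. At first I worried that wild estimates for the tallest and shortest would inflate the answer. But their q values will be immense and their weights negligible, so I should expect an answer that is too small.

Could genetic SD be double the residual SD here? Easily. Then I might need upward of 100 farms per variety, against roughly 30 for a narrower set. I have nine.

I'll list the varieties that always finish top or bottom, keep them in, and graph q against the means. Since those replication figures come from a narrow range of simulations, I'll also simulate our layout with spreads larger than my estimate. If the tails blow up, Friday's report will give the height order and a request for more farms.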